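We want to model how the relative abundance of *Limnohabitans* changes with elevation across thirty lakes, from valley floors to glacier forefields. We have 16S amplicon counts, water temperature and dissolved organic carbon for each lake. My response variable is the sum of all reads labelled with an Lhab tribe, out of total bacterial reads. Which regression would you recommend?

Repair the response variable first. Lhab-A2 apparently includes *Polaromonas* relatives found mostly in snow, ice and arctic streams. Counting them could inflate your high-elevation values and create or hide a trend. How often this mislabelling occurs is unknown, and habitat cannot sort the reads because both lineages occur in mountain lakes.

Collect your variants, references spanning their tribes, and long sequences from cultured *Limnohabitans* and all adjacent genera, including *Polaromonas*, *Rhodoferax* and *Curvibacter*. Discard the existing gaps and align the whole set afresh with MAFFT, since the database alignment itself may be misleading.

Infer maximum likelihood and Bayesian trees under a model chosen from the data. Compare them with trees from the original alignment and from sequences cut to your amplicon. Count a variant as *Limnohabitans* only if its realigned placement holds across lengths and any covered probe sites agree. For Lhab-A2, expect both R-BT065 and Rho-BAL47.

Then fit a beta-binomial regression of those counts on elevation. Refit with the unresolved variants, including Lhab-A4, added, and report whether your conclusion depends on them.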